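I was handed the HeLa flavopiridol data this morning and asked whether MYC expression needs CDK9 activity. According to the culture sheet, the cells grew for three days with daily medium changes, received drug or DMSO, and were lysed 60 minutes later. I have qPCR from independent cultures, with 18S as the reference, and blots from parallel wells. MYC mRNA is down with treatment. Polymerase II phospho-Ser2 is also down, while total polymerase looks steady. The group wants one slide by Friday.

Could adaptation be disguising the direction? That becomes a worry after a day or more in inhibitor, when transcripts can rebound and phosphorylation may recover. These cells had only an hour of drug, and the blot confirms suppression at lysis, so I can read the result directly. I will check that 18S is steady, calculate 2^(−ΔΔCt) against DMSO, and show each culture. My slide will say that acute flavopiridol lowers MYC, consistent with a need for CDK9, although the compound also inhibits other kinases.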